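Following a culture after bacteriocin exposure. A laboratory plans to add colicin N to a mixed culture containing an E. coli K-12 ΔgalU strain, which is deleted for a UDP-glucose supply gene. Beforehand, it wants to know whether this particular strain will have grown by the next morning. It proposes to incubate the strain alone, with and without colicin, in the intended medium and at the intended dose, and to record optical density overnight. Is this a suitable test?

A growth curve records the net outcome of cells being killed, held back or left to multiply. Any sensitivity to colicin N therefore appears as a lag or shortfall relative to the untreated culture.

Trouble with ΔgalU arises when it is made to stand for a cell without the receptor. Removing a sugar's supply need not match removing its transferase, and in short potassium efflux assays ΔgalU responds almost like wild type while ΔwaaG and ΔwaaF do not respond.

Here, however, the question is simply whether ΔgalU grows after exposure. No conclusion rests on what its lipopolysaccharide contains, and the curves answer the question whatever accounts for its remaining sensitivity. A transferase mutant would only report on a different strain.

The proposed test is therefore the right one. Inoculate replicate treated and untreated cultures at equal density, include a medium blank, and follow them for the whole night. Partial sensitivity is to be expected. Judge the strain by comparing its treated and untreated curves at the time the culture will be needed.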